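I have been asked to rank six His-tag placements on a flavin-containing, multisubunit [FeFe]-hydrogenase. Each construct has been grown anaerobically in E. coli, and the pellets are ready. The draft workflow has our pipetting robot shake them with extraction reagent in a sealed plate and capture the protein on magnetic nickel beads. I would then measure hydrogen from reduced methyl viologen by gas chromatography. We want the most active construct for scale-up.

I should sonicate these pellets before the robot gets them. Detergent cocktails can leave such a complex able to bind nickel while retaining only a few percent of its activity. Beads and a chromatograph do not change that, and I could end up ranking survival during extraction.

I will suspend each pellet in nitrogen-saturated 50 mM Tris-HCl at pH 7.5, with 150 mM NaCl, 25 mM imidazole, 1 mM DTT, 2 mM FMN, lysozyme and DNase I. The additives belong with the switch, since oxidation or flavin loss could be as responsible as detergent. I will pulse for five seconds and rest for five, staying below 10 °C, until protein release levels off. Argon over the samples should make giving up the sealed plate acceptable. After a cold, sealed spin, I will capture promptly and compare hydrogen evolution per milligram.

The evidence is narrow, so our enzyme might tolerate the reagent. Before automating lysis, I would split a pellet and compare both routes with identical additives. I will also test with and without fresh dithionite, if the beads tolerate it.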